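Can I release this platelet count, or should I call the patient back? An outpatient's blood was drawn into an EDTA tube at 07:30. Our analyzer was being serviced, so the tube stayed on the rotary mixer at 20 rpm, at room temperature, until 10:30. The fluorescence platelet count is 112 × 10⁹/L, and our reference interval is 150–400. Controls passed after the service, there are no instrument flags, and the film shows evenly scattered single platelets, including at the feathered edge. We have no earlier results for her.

Release the count as 112 × 10⁹/L and flag it as low in the usual way. Nothing you describe calls for an adjustment or a replacement specimen.

A morning on the mixer does matter when blood has been collected into citrate or magnesium sulfate. In those tubes, slow continuous turning produces platelet clumps, and three hours can remove around 30% of the count, even by fluorescence. That is enough to make a person with normal platelets appear mildly thrombocytopenic.

Your sample is in EDTA, however. EDTA binds calcium tightly and suppresses ordinary platelet aggregation, so the count barely moves over three hours of the same treatment. Some people have platelets that clump specifically in EDTA, but the film is the routine check for that, and yours gives no sign of it.

You can therefore finish as you would for any first low result.

1. Confirm the patient's identity, and check that the tube is properly filled and free of clots.
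2. Document the acceptable controls, the absence of flags and the film findings.
3. Enter the analyzer's value unchanged. The factor of 1.1 used for liquid citrate does not apply to an ordinary EDTA tube.
4. Add your standard comment that the platelet count is reduced and that no clumps were seen.
5. Send the report through your normal route. The requesting clinician can decide when to repeat the count to see whether the finding persists.

Adding an allowance for mixing would do harm here. Dividing 112 by 0.70, as you might to estimate the fresh count in a rotated citrate sample, would give 160 and hide an abnormal result behind a loss that did not occur. The appropriate reading of this specimen is mild thrombocytopenia.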